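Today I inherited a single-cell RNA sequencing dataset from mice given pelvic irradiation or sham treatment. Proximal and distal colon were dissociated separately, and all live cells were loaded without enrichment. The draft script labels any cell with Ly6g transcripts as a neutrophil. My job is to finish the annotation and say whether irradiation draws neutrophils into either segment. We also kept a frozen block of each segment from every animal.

The labelling rule has to change before I calculate anything. Absorptive cells of the distal colon transcribe Ly6g without any injury, sometimes more strongly than neutrophils do, whereas proximal epithelium has little or none. The script would invent a distal neutrophil population in the shams. If radiation strips epithelium, it might even report that neutrophils fell.

A higher expression cutoff could favour the colonocytes. Subtracting sham values will not work either, because the epithelial population can change with injury.

My order of work will be this.

1. I will identify epithelium first, using Epcam and Krt8.
2. I will call neutrophils by Csf3r and Cxcr2 in the absence of those epithelial genes. This is the decisive correction, and I will judge it across clusters because individual cells often miss transcripts.
3. I will keep cells expressing both Ly6g and Epcam as colonocytes unless there is separate evidence that they are doublets.
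4. I will check that tissue came from matching distances from the anus, then calculate neutrophils as a fraction of recovered cells for each mouse and segment. Shams should be close to zero.

Dissociation loses neutrophils, so those fractions will understate their presence. For a tissue count, I will stain the blocks for neutrophil elastase, E-cadherin and DAPI, piloting on sham proximal, sham distal and inflamed sections. I will count elastase-positive cells lacking E-cadherin, confirm lobed or ring-shaped nuclei in some, and score cells within epithelium or crypt abscesses manually. Each total gets divided by the length of muscularis mucosae, since swelling inflates area.

That counting scheme has not been benchmarked, and the expression evidence covers a narrow range of mice and conditions. I will therefore plot Ly6g by cell type and segment in our shams and include it in the pilot stain.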